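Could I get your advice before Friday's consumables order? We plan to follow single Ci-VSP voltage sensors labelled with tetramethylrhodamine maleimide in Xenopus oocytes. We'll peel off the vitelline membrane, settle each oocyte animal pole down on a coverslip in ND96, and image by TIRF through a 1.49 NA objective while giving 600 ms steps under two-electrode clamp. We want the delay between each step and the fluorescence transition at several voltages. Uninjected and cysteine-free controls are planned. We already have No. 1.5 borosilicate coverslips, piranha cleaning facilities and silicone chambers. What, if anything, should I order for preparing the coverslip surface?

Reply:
Piranha-cleaned glass would normally be enough for single-molecule imaging, so I considered what a coating could add here. Your coverslips suit the objective, and placing the pigmented animal pole downward helps screen yolk fluorescence. Stray maleimide labelling will give some spots, but your controls address that. Adhesion needs no help either, since a peeled oocyte sticks readily to clean glass.

That sticking is what concerns me. The molecules you can see lie in membrane pressed against an insulator, and the current that charges this membrane must travel sideways through a thin film of ND96. For a contact a few hundred micrometres across, a rough cable estimate gives charging times of milliseconds to tens of milliseconds with a ten nanometre gap, and potentially hundreds where the contact approaches a seal. Your electrodes would still report a good step, because most of the oocyte faces open bath. The imaged sensors could therefore feel a late, rounded voltage change, which you would record as molecular delay. Neither planned control would reveal this, and a 600 ms step doesn't rescue a measurement of onset time.

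The surface should therefore hold a little saline beneath the membrane while keeping it within the evanescent field, roughly a hundred nanometres deep. Polylysine would pull it closer, and an ordinary agarose layer would lift it out of range. A hydrated PEG brush is a reasonable middle course, although it will grip the cell less firmly and may not remove all the lag.

On Friday, order long-chain mPEG-silane, around 20 kDa, with anhydrous solvent for grafting onto your cleaned coverslips. Add some di-8-ANEPPS for one check: in separate oocytes, measure its response at the centre of the footprint under TIRF, and confirm that it settles well before the shortest delay you hope to resolve. I think distortion on bare glass is a substantial risk, though I can't predict its size without knowing the gap.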